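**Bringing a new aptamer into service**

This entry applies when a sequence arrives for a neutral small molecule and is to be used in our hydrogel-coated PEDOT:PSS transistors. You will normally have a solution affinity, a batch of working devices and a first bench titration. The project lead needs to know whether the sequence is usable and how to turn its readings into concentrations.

1. **Write down the final operating temperature and medium.** The device detects DNA refolding upon binding. Temperature shifts the unbound fold, so a bench response can disappear or invert elsewhere, even after re-zeroing.
2. **Titrate under those conditions and at 18, 21, 25, 30, 35 and 37 °C.** This locates any window where binding produces no signal. Too few sequences have been characterized to predict one.
3. **Start from a steady baseline and allow about 15 minutes per ascending dose.** Include triplicates and a nonbinding strand to expose noise and artifacts. Compare amplitudes on one device, because devices vary.
4. **Fit S = Smax·c/(K + c) to the signed change S at concentration c.** The plateau Smax can have either sign, since compaction lowers output and extension raises it. K is the apparent dissociation constant.
5. **Retire a sequence only if every usable temperature is silent.** Record "no signal," because it may still bind.
6. **Work away from the silent window.** Below saturation, use c = K·S/(Smax − S) with operating-condition parameters, because others may not transfer.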